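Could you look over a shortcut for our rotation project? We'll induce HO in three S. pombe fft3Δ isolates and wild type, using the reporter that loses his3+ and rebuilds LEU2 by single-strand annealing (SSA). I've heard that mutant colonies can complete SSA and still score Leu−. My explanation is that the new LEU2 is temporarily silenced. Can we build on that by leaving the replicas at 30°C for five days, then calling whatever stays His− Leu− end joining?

Sequence 10–20 double negatives per strain and let the junctions decide. Most or all will carry the SSA product in fft3Δ, but the cause is unknown. Silencing is only one possibility, and longer incubation, though worth trying, may not restore growth. Your shortcut could therefore still undercount SSA.

Streak clones from the nonselective plates, then read LEU2 and the cut site against parental and Leu+ controls. Reserve end joining for clones showing that junction, and leave PCR failures unassigned. Score rebuilt LEU2 with the intervening DNA deleted as SSA, however the five-day replica looks.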